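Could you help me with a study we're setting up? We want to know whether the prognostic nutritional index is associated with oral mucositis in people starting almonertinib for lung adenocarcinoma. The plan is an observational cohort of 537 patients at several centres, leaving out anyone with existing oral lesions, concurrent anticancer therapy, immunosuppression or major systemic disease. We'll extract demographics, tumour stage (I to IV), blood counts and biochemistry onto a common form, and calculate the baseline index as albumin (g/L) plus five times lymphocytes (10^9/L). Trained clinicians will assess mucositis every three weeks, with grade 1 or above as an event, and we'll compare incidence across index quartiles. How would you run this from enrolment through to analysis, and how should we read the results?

My first thought is that albumin and lymphocytes reflect age, inflammation and tumour burden as well as nutrition, so the lowest quartile may simply contain sicker people. Could that manufacture an association? Those characteristics would have to differ appreciably across quartiles and also predict mucositis strongly. Some distortion is plausible, but your exclusions remove several of the strongest shared causes, and age, stage and biochemistry are recorded, so I can adjust for them. That leaves the design well suited to a question about association.

I also wonder about unequal observation, since patients with advanced disease may stop treatment sooner and have fewer chances to register an event. That would matter if many left before mucositis usually appears. With EGFR inhibitors it tends to arise early, while treatment generally continues for many months, so a common early window should keep this effect small.

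I would go ahead, enrolling consecutive eligible patients, examining the mouth and drawing blood before the first dose, and starting the clock at that dose. I'd use one grading scale across centres at the three-weekly visits for a fixed period, say 24 weeks, recording symptoms between visits, dose changes and discontinuation. I'd report cumulative incidence by quartile, then fit a discrete-time survival model adjusted for age, sex, stage, smoking, performance status and centre, as event numbers allow. I'd also model the index continuously, leaving albumin and lymphocytes out of the covariates because they define it. If risk falls as the index rises and this persists after adjustment, I'd read a low index as a marker of greater mucositis risk in patients like these, without concluding that nutritional support would prevent it. A gradient that disappears on adjustment suggests the index adds little to those characteristics, while a flat result argues against an association to the extent that its confidence interval is narrow.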